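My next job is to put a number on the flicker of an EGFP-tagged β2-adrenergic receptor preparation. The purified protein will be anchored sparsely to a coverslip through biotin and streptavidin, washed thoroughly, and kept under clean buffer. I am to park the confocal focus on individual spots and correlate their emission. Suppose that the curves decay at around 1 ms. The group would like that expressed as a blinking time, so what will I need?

That receptor and that timescale make me pause, because at the membrane of a live cell the 1 ms decay comes from fluorescent material diffusing in the interior. There I would fit 2D and 3D diffusion together. Here, though, the protein is anchored and the loose material is washed away. My fluorophores cannot travel through the focus, so millisecond flicker means that they are switching between bright and dark states. Blinking is the right reading, and the ordinary procedure will do.

1. I'll record an empty patch of coverslip for background, then choose well-separated spots.

2. I'll use one low laser power and one buffer throughout, since EGFP's dark states depend on illumination and pH.

3. I'll record each spot until it bleaches and keep the traces that bleach in a single step. I'll correlate only the stretch before that step, so that the permanent loss of signal doesn't distort the curve.

4. I'll correct the amplitudes for background. Each EGFP yields a limited number of photons, so I'll average curves over many molecules and use their scatter to weight the fit.

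5. At lags beyond the microsecond photophysics, I'll fit G(τ) = A·exp(−τ/τb) + G∞, where A is the amplitude, τb is the blinking relaxation time, and G∞ is the offset. I'll look over the weighted residuals to see that one exponential is enough.

6. I'll estimate the uncertainty by resampling the molecules and refitting. For two-state switching, 1/τb is the sum of the rates into and out of the dark state, so I'll describe τb as a relaxation time.

Diffusion terms have no physical meaning for this sample. There is also no transit time for a wider pinhole to lengthen, and no cytoplasm to focus into. I'll fit the exponential and give the group τb as the blinking time, together with the power and buffer used.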